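In human naïve T cells strongly activated for 42 hours, blocking their own IL-2 after stimulus withdrawal costs survival, leaving fewer cells for late division estimates. Adding 31.6 U/mL IL-2 alongside anti-IL-2 and anti-CD25 improves survival without detectably extending division. Withholding it for fear of prolonging division therefore loses cells you could keep.

Cells die under blockade partly because they lack IL-2 signal. One possible explanation for the unchanged division is that signaling through the receptor's beta and gamma chains favors survival. Another is that survival simply needs less signal than division, and enough leaks through incompletely blocked CD25.

To retain more cells for late estimates:

1. Activate dye-labeled cells for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. Remove the beads and wash twice.
2. Replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab (anti-CD25), and 31.6 U/mL recombinant human IL-2. Run blockers-only and plain-medium wells alongside.
3. Count live cells in each generation daily for four days, using counting beads for absolute numbers. Divide the count in generation i by 2^i to get its cohort number, C_i. The total, ΣC_i, tracks survival, and mean division number is Σ(i × C_i)/ΣC_i.
4. Measure the survival gain against blockers-only wells. Expect higher late cohort totals with matching mean division number. If division rises, a lower IL-2 dose is the first thing to try.

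This holds for strongly activated human naïve cells, most clearly CD4+ cells, over four days with this antibody pair. Check first with memory cells, weaker stimulation, or other antibodies, and don't assume that IL-2 leaves division unchanged without CD25 blockade.

Blockade alone still serves for comparing groups' maximum mean division number, and it is the right condition for measuring death under IL-2 deprivation. Plain medium also gives usable division estimates, though they include any effect of the cells' own IL-2. Use it to detect donor differences that depend on that IL-2, because blockade can hide these with or without added IL-2.

If blockers alone leave enough cells for a clear plateau in mean division number, added IL-2 is optional. If late counts are too thin, add 31.6 U/mL IL-2 together with the blockers.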